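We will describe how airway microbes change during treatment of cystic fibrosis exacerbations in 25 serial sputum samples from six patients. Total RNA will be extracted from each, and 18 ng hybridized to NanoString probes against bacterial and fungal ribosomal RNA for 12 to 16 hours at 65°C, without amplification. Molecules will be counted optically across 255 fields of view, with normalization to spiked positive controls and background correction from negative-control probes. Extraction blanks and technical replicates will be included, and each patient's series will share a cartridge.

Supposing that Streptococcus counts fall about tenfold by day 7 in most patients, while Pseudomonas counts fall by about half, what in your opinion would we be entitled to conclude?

Because you load a fixed 18 ng, each count describes an organism's rRNA as a share of total sputum RNA, much of which is human. The spikes correct for assay efficiency, but they don't correct for changes in that denominator. Host RNA would have to rise about tenfold to explain the Streptococcus result, whereas treatment usually reduces inflammation, which would tend to understate microbial declines. A twofold shift is much easier to produce, so the Pseudomonas change is less secure in absolute terms. The denominator cancels when you compare the two organisms within a sample.

I also considered whether abundant rRNA could saturate the assay and make a large Pseudomonas fall look small. Image crowding affects barcodes broadly alike and shows up in binding density, so it is a poor explanation for the contrast. Probe exhaustion is target-specific, but turning tenfold into twofold would need baseline target several times in excess of its probe. Roughly, that means Pseudomonas supplying a tenth or more of all the RNA, which is unlikely across most patients' host-rich sputa. Running your highest-count sample at a tenfold dilution would confirm this cheaply.

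The remaining issue is what rRNA represents. Ribosome content can change severalfold with growth state, enough to contribute substantially to either decline, so the counts combine cell number and physiology.

I think you could conclude that, in most of these six patients, Streptococcus rRNA fell markedly relative to total sputum RNA during the first week of treatment, while Pseudomonas rRNA fell much less, lowering their ratio about fivefold. That is a sound description of differing responses during treatment. It would not establish tenfold killing, Pseudomonas resistance, or that Streptococcus caused the exacerbations or its decline drove recovery.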